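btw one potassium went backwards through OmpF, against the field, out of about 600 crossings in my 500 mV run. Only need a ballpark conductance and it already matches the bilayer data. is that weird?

A true backward crossing would be weird at 500 mV, but your conductance is fine, since one event in 600 is well below the roughly 4% counting noise.

Going the whole way against that voltage costs about 19 kT, so for independent ions you'd expect only a few reverse crossings per billion forward ones. It's much more likely a counting glitch. An ion moving forwards through the periodic boundary jumps to the opposite side of the box, which a simple script can score as a backward passage. Alternatively, your counting planes may be close enough together that a brief backward shuffle inside the pore qualifies.

Plot that ion's z position against time. A jump of about one box length in a single frame means wrapping, while a short excursion means the planes are too close. In either case, require ions to pass from one bulk region through the pore to the other, and recount in case the same glitch affected any forward events. There's no need to rerun the simulation, and if the total barely moves, keep your number.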